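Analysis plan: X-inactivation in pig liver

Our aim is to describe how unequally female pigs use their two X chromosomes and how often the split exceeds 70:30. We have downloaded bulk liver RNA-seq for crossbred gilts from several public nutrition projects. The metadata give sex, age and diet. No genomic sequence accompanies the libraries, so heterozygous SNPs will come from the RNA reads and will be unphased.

Fit two size-matched autosomes alongside the X in every library, and exclude the library if either estimate is 0.60 or higher. Some public samples have autosomal imbalance that survives reference-bias filtering, for reasons not yet established. Their X estimates can look convincing, so retaining them would inflate both our count of skewed gilts and the population variance.

**Estimation.** All three chromosomes will share one variant caller, mapping-bias correction and set of filters: ten reads per allele, the deepest SNP per gene, and a cohort mean reference fraction of 0.40–0.60. We will mask pseudoautosomal and escape regions on the X. For chromosomes retaining ten or more SNPs, we will fold reference fractions to x = max(r, 1 − r) and maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), with 0.5 ≤ μ ≤ 1.

**Verification.** The cutoff is empirical, so pairwise plots will check that typical autosomes fall at 0.50–0.60.

**Reporting.** Only passing libraries will contribute cell fractions. X values under 0.60 will be described as hard to separate from balance, and near-complete skew will go undetected.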